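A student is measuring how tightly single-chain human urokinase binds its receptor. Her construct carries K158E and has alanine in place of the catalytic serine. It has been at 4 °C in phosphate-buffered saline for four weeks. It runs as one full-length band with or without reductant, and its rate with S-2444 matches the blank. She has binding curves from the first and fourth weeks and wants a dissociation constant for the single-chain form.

**Question 1. When does refrigerated urokinase stop being a trustworthy sample of the single-chain form?**

The risk arises when cleaved molecules become working proteases that can activate their neighbors. K158E alone does not prevent this, since urokinase appears able to cut after residue 158 despite the substitution. The resulting activity can be misread as belonging to the zymogen. Such stocks call for storage in 10 mM benzamidine, followed by size exclusion and immediate use on each assay day.

**Question 2. Does this student's protein need that treatment?**

It does not, because it lacks the catalytic serine. Even a cleaved molecule would be unable to cut another. Only a foreign protease could convert this stock, and the intact band after four weeks gives no sign of one.

**Question 3. How should she obtain her answer?**

She should analyze the curves she already has. She can subtract nonspecific binding, fit her usual binding model, check that the replicates agree, and report the dissociation constant with its uncertainty for this construct. Her storage routine can stay as it is.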